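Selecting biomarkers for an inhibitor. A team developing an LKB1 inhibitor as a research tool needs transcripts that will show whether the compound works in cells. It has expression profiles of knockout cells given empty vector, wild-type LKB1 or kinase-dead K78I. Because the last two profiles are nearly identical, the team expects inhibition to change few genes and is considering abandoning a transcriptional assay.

K78I is a poor model of complete inhibition. Despite its label, it reportedly retains around 10% activity, enough to sustain nearly normal transcription. The team should profile inactive D194A at matched protein levels, confirming inactivity by substrate phosphorylation, and expect a pattern resembling the knockout. Genes restored by wild type but not D194A are the candidate markers. Those also restored by K78I probably need little activity and may respond only to nearly complete inhibition. That threshold is inferred, so it should be checked with an inhibitor dose series.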